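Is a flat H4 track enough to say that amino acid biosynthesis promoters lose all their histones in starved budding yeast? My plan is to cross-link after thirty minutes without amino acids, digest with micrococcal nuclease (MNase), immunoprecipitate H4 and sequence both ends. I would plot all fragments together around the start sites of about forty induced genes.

Best answer: Your track adds together whatever fragments survive digestion, and full nucleosomes dominate that sum. In cross-linked budding yeast, light digestion releases short, histone-associated DNA from many promoters whose tracks look flat, and pooling drowns it out. Run two MNase doses at least tenfold apart, one very light, and sequence both H4 pull-downs deeply without removing small inserts. Extract the light digest's fragments below 140 bp, express them per million fragments of that class, and replot your forty genes. Describe any peak in the gap as histone-associated DNA, and drop the claim of complete loss there.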